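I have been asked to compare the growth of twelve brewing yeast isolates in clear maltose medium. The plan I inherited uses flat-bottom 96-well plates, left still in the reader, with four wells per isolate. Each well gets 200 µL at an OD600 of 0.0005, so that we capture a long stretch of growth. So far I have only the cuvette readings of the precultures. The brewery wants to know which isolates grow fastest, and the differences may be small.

That inoculum gives on the order of a thousand cells per well, so counting error is only about 3%. But that calculation cannot tell me whether the curves will agree. Yeast sink and divide where they land, so sparse founders become separate microcolonies. The beam crosses only part of the floor, making each reading depend on where colonies happen to sit. I could end up ranking isolates by luck.

I need a continuous lawn. I will dilute log-phase cells to a final OD600 near 0.01, based on the cuvette reading, and keep the 200 µL, since smaller volumes encourage mounds. I will read every 20 minutes with shaking off, because simple agitation can clump cells.

That density has limited evidence behind it, and brewing isolates may settle differently. I will therefore pilot 0.003, 0.01 and 0.03, with four wells each, and inspect the bottoms after a day. Separate colonies mean I need more cells. The lowest density giving both uniform lawns and overlapping curves is the one I will use.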